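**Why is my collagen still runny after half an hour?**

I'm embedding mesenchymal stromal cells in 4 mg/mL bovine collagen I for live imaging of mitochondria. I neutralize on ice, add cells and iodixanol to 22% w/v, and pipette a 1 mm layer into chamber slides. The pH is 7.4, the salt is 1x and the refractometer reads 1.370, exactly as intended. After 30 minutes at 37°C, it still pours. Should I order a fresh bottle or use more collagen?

**Best answer:** Hold back the iodixanol until the gel has formed. It interferes with the fibril assembly that makes collagen set, so your bottle is probably fine. The effect reverses on dialysis. Cutting the dose is unlikely to help, because 3% can already prevent gelation and is far too little to match cells. I wouldn't count on extra collagen or a longer wait either.

Make your usual mix with no iodixanol, including in the cell suspension, and warm it for 30–60 minutes until it no longer flows. Then put isotonic medium with 22% iodixanol on top. Swap that two or three times over about an hour, recheck the index and leave it on during imaging.

This sequence follows from the mechanism but needs validating. Try three wells without cells: no iodixanol, iodixanol after setting, and your current premix. Tip the slide to score them, as matching reduces haze regardless. If only your premix runs, you have the likely culprit. Then verify that soaked gels outlast your movie and that cells spread and stay healthy.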